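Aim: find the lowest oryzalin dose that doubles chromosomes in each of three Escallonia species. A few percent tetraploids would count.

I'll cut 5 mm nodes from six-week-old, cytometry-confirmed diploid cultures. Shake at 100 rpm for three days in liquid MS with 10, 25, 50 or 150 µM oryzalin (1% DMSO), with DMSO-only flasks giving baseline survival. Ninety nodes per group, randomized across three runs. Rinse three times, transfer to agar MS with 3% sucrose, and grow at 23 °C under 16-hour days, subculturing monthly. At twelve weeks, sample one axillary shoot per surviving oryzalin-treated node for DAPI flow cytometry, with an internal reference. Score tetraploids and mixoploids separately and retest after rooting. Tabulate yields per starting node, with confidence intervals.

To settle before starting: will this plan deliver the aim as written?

Finding a lowest effective dose depends on recognising a small effect, so it matters where a handful of tetraploids could come from. Chimeras are one source of false positives, but scoring mixoploids separately and retesting after rooting deals reasonably with them. Diploid nuclei in G2 also have the tetraploid DNA content, but a true tetraploid lacks the diploid peak, and your internal reference fixes the peak positions. DAPI's base preference is harmless for comparisons within a species.

Three days of shaking in 1% DMSO could injure the nodes, but your solvent flasks measure that, and reporting yield per starting node keeps toxic doses from looking deceptively efficient. Sampling one shoot will miss some conversions, though it does so under the same rule at every dose. If 10 µM works, you will have found the lowest effective dose tested, which is a reasonable practical answer.

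The concern that remains is that only oryzalin-treated nodes reach the cytometer. Chromosome doubling can occur during tissue culture without any drug, and its frequency can differ between species. Diploid starting cultures and axillary growth make this less likely, but the initial test could miss small tetraploid sectors and cannot cover the subsequent wounding, submersion and twelve weeks of regrowth. A few percent of ninety nodes is only about two to four plants, so even a low background could make an ineffective dose look successful. Retesting would confirm that those plants are tetraploid without showing that oryzalin caused it.

As written, the plan risks naming too low a dose, so I would make one change. Put shoots from the DMSO-only nodes of each species through the same cytometry and retesting, and call a dose effective only when its yield convincingly exceeds that background, treating a difference of two or three plants as unresolved. The background may well prove to be near zero, but I am confident that your threshold is too low to assume so.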